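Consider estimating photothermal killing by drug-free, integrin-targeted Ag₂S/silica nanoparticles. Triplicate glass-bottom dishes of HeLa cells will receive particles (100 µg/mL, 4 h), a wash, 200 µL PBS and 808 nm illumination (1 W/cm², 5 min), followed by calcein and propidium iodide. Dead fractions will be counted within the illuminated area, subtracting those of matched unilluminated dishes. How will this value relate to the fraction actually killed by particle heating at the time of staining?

I start with what the subtraction removes. Both sets of dishes receive particles, washing, time in PBS and stain, so background death and dark toxicity should cancel. What doesn't cancel is anything the beam does independently of the particles.

Could the laser itself kill the cells? Water absorbs only roughly 0.02 per centimetre at 808 nm. At 1 W/cm² for 300 seconds, that deposits about 6 J per millilitre, a rise of roughly 1.5 °C even with no heat loss. Glass and unpigmented HeLa cells also absorb very little. Killing within minutes needs temperatures approaching 50 °C, so direct heating falls short by about an order of magnitude, and direct photodamage is unlikely at this irradiance.

The illuminated dishes also get warmer, so I wouldn't expect evaporation from 200 µL to cancel exactly. However, acute osmotic killing would require losing a large share of the liquid, whereas five minutes of warming should remove roughly a tenth or less, especially under a lid.

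Finally, heated cells might detach and escape the count. That would matter if staining involved vigorous rinsing, but the stated wash comes before illumination, and acutely heat-killed cells generally remain in place when stain is added gently. A substantial loss would also show as a bare patch. Counting within the illuminated area avoids diluting the result with unexposed cells.

I therefore expect the value to approximate well the fraction killed by particle heating in that area at the time of staining, with death defined by loss of membrane integrity. If background death is appreciable, dividing the difference by the control's live fraction gives the proportion of otherwise viable cells killed. An illuminated dish without particles would document the laser's contribution, which I expect to be negligible. More cells may die later, but that lies outside the quantity being estimated.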